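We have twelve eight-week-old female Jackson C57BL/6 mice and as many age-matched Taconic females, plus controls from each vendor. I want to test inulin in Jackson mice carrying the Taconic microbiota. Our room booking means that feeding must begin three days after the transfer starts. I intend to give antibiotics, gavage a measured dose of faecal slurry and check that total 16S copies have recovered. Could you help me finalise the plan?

Gavage controls the dose, but it takes about a week to produce a donor-like community, so your inulin would act on an incomplete one. Co-housing takes about a day.

Collect baseline faeces. Give recipients ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one. Pair each with one untreated Taconic female in a fresh cage with autoclaved supplies. Sample on days one and three, then weekly, and start inulin on day three.

Keep pairs together for two weeks in every group, since stability after earlier separation is unknown. The donors will eat the inulin too.

Total copies rebound even without a transfer, so sequence instead. Look for near-donor counts of Taconic-specific variants and few Jackson ones, and compare unweighted UniFrac distances with both untreated colonies and an antibiotics-only group. Keep checking for later drift.

If you ever reverse the transfer, pilot it for four weeks. Gavage can fail in one direction, and co-housing may not fix that.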